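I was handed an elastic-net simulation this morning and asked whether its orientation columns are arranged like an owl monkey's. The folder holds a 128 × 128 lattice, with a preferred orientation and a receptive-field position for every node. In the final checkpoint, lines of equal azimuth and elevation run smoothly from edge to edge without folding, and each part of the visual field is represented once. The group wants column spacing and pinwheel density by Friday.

Can I treat this lattice as a piece of cortex? I couldn't if remote parts of it looked at the same place in the image. That happens in topographic ICA, where retinotopy holds only locally and tidy grid domains overlap into a jumble once units are placed at their receptive-field centers.

Here, though, azimuth and elevation are smooth throughout, with no folds or repeats, and that describes the trained state. Neighbors in the visual field are neighbors on the lattice. Replotting would only stretch the same domains a little, so I'll use the ordinary lattice map.

I need a cyclic color plot of orientation θ first. I'll get the spacing Λ from the wavelength at the peak of the radially averaged power spectrum of exp(2iθ), after removing its mean. Then I'll locate the points around which orientation turns through 180° and multiply their number per unit area by Λ². The owl monkey maps should get matching treatment, so that Friday's figures can be compared directly.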